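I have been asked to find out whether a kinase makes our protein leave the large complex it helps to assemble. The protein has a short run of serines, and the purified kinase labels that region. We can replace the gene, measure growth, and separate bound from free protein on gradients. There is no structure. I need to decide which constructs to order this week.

An alanine substitution removes a phosphorylation site, but it can also remove a binding contact. If I change every serine, the protein might slip off unphosphorylated and look normal, whereas a mutant with fewer changes would stay stuck. So I cannot let the full mutant decide whether I make subsets.

My first order will include a core mutant, chosen by kinase consensus, conservation and mapped sites. Alongside it go overlapping pairs within the core, the core plus one neighbour, the remaining serines alone, the full mutant and a glutamate version of the core. If no core stands out, I will use both halves and an overlapping middle.

I will compare growth and gradients with wild type, then pursue whichever mutant is retained most. Its complex should stall in maturation, and the mimic should relieve that, although mimics can fail. If the full mutant is less phosphorylated yet healthier, I will check whether salt extracts it more easily. That check matters because the evidence for masking rests on one protein, with looser binding only inferred.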